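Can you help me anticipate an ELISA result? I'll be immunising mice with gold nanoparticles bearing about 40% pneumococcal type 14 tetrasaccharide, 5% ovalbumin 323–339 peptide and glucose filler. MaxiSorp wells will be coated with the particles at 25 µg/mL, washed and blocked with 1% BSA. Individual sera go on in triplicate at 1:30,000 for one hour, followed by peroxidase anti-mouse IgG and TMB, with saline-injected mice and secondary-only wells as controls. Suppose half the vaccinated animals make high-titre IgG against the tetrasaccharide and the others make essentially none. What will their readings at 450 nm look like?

Vaccinated mice differ from saline controls in having met the whole particle, including peptide, linker and glucose. Antibodies to those components could bind the coating, and subtracting saline or secondary-only readings would not cancel them.

The question is whether they would register at 1:30,000. The ovalbumin peptide can elicit antibodies, but it is a short sequence serving chiefly as a T-cell epitope, and it occupies only 5% of the ligands, against 40% for the tetrasaccharide. Glucose and the largely buried linker are poor immunogens. To make a non-responder resemble a responder, these components would need to induce titres in the tens of thousands or more. That is unlikely, while a modest response would be diluted to near background, as would natural antibodies.

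The readings should therefore fall into two groups. High-titre animals should give clear signals, perhaps roughly 0.5 to above 1 depending on titre and development time. Non-responders should sit near the saline and secondary-only wells, at roughly 0.1 or less. Wells coated with peptide and glucose particles lacking the tetrasaccharide would confirm specificity, especially for intermediate readings or less dilute sera, but the planned assay should separate the two halves.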